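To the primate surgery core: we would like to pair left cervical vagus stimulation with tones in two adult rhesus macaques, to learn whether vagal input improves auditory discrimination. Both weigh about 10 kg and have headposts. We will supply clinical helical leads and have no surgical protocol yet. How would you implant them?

Your interpretation rests on the electrode holding only the nerve you name. Wherever neighbouring pathways touch or fuse, both can be stimulated, and one gets the credit for their combined effects.

The rhesus sympathetic trunk usually lies against the vagus and sometimes joins it. Enclosing both can raise heart rate, adding a bodily cue to every tone, so you might overstate the vagal contribution to learning.

We would therefore separate the trunk first, tracing it under magnification along 3 cm of exposure. If the nerves are merged, we would depart from normal practice and open their shared epineurium, sparing the fascicles. The trunk must stay outside both contacts and the anchor.

With the animal breathing spontaneously on propofol, we would then deliver 30-second trains at 30 Hz. We expect breathing to fall by over 20% at around 1 mA, with little change in pulse. Tachycardia would send us back to check for sympathetic tissue and reseat the cuff.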